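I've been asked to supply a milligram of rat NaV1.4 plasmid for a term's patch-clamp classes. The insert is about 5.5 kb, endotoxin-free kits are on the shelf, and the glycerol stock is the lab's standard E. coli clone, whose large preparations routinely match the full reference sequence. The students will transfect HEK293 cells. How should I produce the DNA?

Endotoxin could harm the transfections, but our kits remove it.

A long channel gene growing in bacteria reminds me of poison frog NaV1.4, which can rearrange even after codon optimization and is stabilized by recoding as far as possible from the native DNA. That trouble probably depends on particular sequence features that let deleted copies take over. It doesn't come with every sodium channel, and many propagate normally.

This exact clone, in this host, already comes through large cultures intact, so recoding has nothing to fix. I'll streak the stock, pick a colony, grow it under our usual conditions, and run enough maxipreps to reach a milligram, with the same quality checks as always.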